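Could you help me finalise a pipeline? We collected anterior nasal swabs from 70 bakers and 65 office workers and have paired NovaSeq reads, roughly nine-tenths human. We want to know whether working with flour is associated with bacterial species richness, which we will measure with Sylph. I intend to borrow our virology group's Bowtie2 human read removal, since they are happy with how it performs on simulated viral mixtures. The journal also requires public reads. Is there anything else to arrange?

Check their settings first. Running `--very-sensitive-local` on unpaired mates can cost you about two-thirds of your nasal species while sparing nearly all simulated viral reads. That could dwarf any occupational difference, so steps 2 and 3 matter most.

1. Store the original reads under controlled access so you can refilter them.
2. Make two sets against T2T-CHM13, one with default end-to-end alignment and one with `--very-sensitive-local` and mates unpaired. Keep a pair only when both mates pass.
3. Run Sylph identically on both. For every worker, calculate richness loss as 1 − (sensitive count / default count). Compare Shannon diversity, which may fall, and evenness, which may rise. A small Bray-Curtis distance is no reassurance, because rare species barely affect it.
4. Find the consistently depleted species using a model with filter as a fixed effect and sample as a random effect.
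5. Examine estimated average nucleotide identity for surviving species. A fall hints that bacterial reads were taken, and a rise hints that human interference was cleared. This is only a heuristic. Look at several species, as limited evidence suggests low-GC genomes suffer more.
6. For lost species you care about, align discarded reads to their genomes and the human genome. Full-length bacterial matches scattered across the genome suggest real loss. Better human matches suggest a false call.
7. Compare bakers with office workers under each filter and publish both answers, since neither count is known to be right. Reprocess any public controls to match.
8. Deposit the sensitive T2T-CHM13 set, because default GRCh38 filtering can leave enough human reads to reveal sex. Finding nothing when you rerun the same filter is circular and does not prove anonymity.

The two-thirds figure rests on one body site and one profiler, with the preset and unpairing changed together, so rely on the loss you measure.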